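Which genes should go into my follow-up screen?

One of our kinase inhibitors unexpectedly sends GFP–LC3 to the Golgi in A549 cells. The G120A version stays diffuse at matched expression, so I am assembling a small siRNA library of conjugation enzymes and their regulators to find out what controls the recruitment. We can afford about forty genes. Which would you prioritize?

Hold the order until you have tried both reporters in ATG5-knockout A549 cells. Your library assumes that recruitment needs lipidation, yet G120A can be diffuse in wild-type cells and form puncta in knockouts under the same treatment. Endogenous lipidated LC3 may outcompete it, and matching expression leaves that competitor in place.

Verify that the knockout makes no LC3-II after chloroquine. Then test each reporter in each line with vehicle, inhibitor, and a two-hour starvation control. Score treated minus vehicle puncta per cell for every pairing, and use a Golgi stain to distinguish recruitment from p62 aggregates.

Let the knockout choose your library. Should both reporters reach the Golgi there, favor candidate LC3-binding proteins, since a conjugation screen could miss the mechanism. Should neither respond although the target membranes are present, keep your plan. A response from the normal reporter alone calls for checking for remaining lipidation first.

Evidence for this masking is narrow, and nobody knows how often drugs produce it, so your original reading may survive the test.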